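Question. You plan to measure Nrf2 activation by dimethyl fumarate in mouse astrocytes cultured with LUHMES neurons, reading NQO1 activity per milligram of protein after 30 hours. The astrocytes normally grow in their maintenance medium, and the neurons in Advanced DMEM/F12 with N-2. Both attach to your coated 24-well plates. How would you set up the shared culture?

Model answer. Uneven plating is the obvious worry, but normalising to protein largely handles it.

More consequential is that one partner must enter a new environment. Anything there that mimics the treatment activates the control and shrinks the measured effect. Similarly, a protein engineered for locking by a crosslinker can behave as locked without it, probably through a spontaneous disulfide bond.

Adopting the neurons' medium could thus make a working drug look inactive. Advanced DMEM/F12-based medium can raise basal Nrf2 in human astrocytes, for unknown reasons, and abolish induction by Keap1-directed activators in co-culture. In mouse cells this is only a suspicion.

First plate astrocytes alone in maintenance medium, the neuronal medium and Neurobasal with B-27, each with vehicle or 40 µM dimethyl fumarate for 30 hours. Choose a medium that keeps vehicle activity near the maintenance level and preserves induction, then confirm neuronal differentiation and induction in co-culture.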